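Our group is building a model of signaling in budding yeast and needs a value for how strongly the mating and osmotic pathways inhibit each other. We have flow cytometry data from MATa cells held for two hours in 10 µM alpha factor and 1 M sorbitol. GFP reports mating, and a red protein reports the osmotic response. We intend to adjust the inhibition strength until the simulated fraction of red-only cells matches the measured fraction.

Start from what enters the red-only gate. Let d be the dead fraction, p the fraction of living cells that are red-only, and q the fraction of dead cells that appear red-only. The measured fraction is then

f = (1 − d)p + dq.

The model describes p, but the proposed fit uses f. Dead cells stop making GFP and can fluoresce red spuriously, so q may be large. Sorbitol with this pheromone dose can make d about one-third. Even if p is zero, f could then approach one-third, and the fit would invent strong mutual inhibition.

The equation suggests two remedies. First, shrink d by repeating the experiment with 0.75 M KCl, where you can expect nearer one death in twenty. That expectation rests on one strain background, so measure d under combined treatment with 0.01% methylene blue, dividing blue cells by several hundred counted.

Second, exclude dead cells by a criterion independent of the reporters, and check for spurious signals in identically treated reporter-free cells. Report the excluded fraction, calculate p among survivors, and fit the inhibition strength to that.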